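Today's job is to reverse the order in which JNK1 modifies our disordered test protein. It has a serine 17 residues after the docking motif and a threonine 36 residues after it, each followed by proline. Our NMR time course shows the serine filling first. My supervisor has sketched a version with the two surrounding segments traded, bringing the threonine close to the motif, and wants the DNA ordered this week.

I expect that sketch to preserve the order. Between about 13 and 43 residues downstream, JNK1 cares little about distance, so each segment would carry its speed along. It prefers serine to threonine, although flanks can override this. I will therefore match the flanks and exchange only the acceptors, keeping both downstream because upstream sites barely react. Clean reversal is still an inference, and other labs report mixed results. To check, I will fit p(t) = 1 − exp(−kt) for each site in both versions and see whether the ranking flips.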